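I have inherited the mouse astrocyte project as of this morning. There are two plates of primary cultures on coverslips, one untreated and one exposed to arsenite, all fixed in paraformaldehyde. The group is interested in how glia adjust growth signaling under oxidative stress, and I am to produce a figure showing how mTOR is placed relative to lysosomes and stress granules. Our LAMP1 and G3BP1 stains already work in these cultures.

Ordinarily I would use one trusted mTOR antibody, but it could overlook a whole pool and still pass a knockdown test. I need one per compartment: Cell Signaling 7C10 with LAMP1 for lysosomes, and Santa Cruz sc-1549-R with G3BP1 for granules. As both are rabbit, I will split them across sister coverslips from each plate and score each against its own local cytoplasm. Their differing preferences rest on qualitative evidence and may not carry over to mouse astrocytes, so I will check both patterns here and prepare mTOR knockdowns, watching the granule signal especially.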